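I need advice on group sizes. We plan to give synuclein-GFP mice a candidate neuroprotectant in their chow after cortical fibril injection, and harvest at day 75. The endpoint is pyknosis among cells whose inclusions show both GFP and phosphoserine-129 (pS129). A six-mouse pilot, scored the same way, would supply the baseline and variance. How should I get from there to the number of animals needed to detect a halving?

Start with the baseline, because yours requires possibly dying cells to pass a staining test. Impaired cells can fail such tests and vanish from the tally. After vaccination against a self antigen, for instance, receptor-binding probes can miss weakened T cells in tumours, probably because their receptors are too sparse or bind too feebly.

Your test is pS129. A small, unexplained subset of inclusions lacks it and often lies beside pyknotic nuclei. Purely as an illustration, if 5% are negative with 80% pyknosis, and the rest have 2%, you would plan around 2% when the truth is about 6%. You would be sizing the experiment on a rate that omits most of the death.

In the pilot, call inclusions from GFP morphology without viewing pS129, then score nuclei and pS129 independently. Add NeuN and GFAP on adjacent sections, since by day 75 most inclusions may belong to astrocytes, which far outlast affected neurons. Calculate group sizes from the per-mouse neuronal rate and variance, and harvest before day 50 if neurons prove scarce.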